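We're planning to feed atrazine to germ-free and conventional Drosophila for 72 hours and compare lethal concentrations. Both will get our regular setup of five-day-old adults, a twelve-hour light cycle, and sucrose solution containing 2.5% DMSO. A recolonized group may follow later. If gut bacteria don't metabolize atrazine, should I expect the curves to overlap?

Best answer: You're applying conditions established in normal animals to artificially reared ones. Such rearing can remove protection or change development, leaving organisms vulnerable to things they would ordinarily survive. Heartworm larvae grown in culture, for instance, are paralysed by far less drug than larvae from animals, probably because they are frail.

Your germ-free flies face two chemicals, and could be more vulnerable to either. Expect that they may die more even if bacteria never touch atrazine, giving you a convincing imitation of microbial detoxification.

Specifically, 2.5% DMSO can kill germ-free adults unaided while sparing conventional ones. The reason is unknown. Keeping it for comparability and adding solvent-free vials would only tell you why the curve was unusable.

Drop everyone to 0.25%, which means 250 µL of 400× stock per 100 mL. Atrazine stocks that strong are unlikely to dissolve for doses that kill within 72 hours, so either disperse the compound directly in the food, validate another vehicle, or follow survival for a few weeks at about 2 mM. Pilot the vehicle first, then confirm that vehicle survival tracks solvent-free survival within each group, recolonized flies included. Measure atrazine's effect against each group's own vehicle control.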